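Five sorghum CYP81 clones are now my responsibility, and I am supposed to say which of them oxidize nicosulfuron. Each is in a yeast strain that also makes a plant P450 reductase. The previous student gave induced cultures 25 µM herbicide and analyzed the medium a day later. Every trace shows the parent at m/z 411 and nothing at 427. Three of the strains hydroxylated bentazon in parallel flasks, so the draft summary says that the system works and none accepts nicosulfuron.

I can't sign that yet. Living yeast can hide nicosulfuron activity that their microsomes reveal, probably through poor uptake, and success with bentazon validates only bentazon. I'll prepare microsomes and incubate 250 µg of protein in 100 µL with 200 µM nicosulfuron and 1 mM NADPH at 28 °C for 20 minutes, or up to 120 for weak activity. Maize CYP81A9 on nicosulfuron will be my positive control. A hit needs confirmed product above both the empty-vector and no-NADPH reactions. If CYP81A9 gives nothing, my blanks remain uninterpretable.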